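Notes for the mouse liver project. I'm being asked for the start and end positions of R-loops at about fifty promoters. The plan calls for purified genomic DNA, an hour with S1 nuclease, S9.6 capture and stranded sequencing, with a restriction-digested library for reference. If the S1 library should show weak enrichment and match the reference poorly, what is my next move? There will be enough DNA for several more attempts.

The order of operations bothers me. The feature I capture by has to sit through a degradative step first. Whenever that step isn't selective enough, it can spoil the handle along with the waste, and nothing downstream restores it.

My handle is the hybrid, and its ends are also my answer. Poor enrichment and poor agreement are what S1 gives on Arabidopsis DNA. Whether it actually degrades the hybrid isn't settled, and I can only suspect the same behaviour with mouse DNA. Still, adding antibody or depth might just give me more reads at false edges. Nor can I count on a shorter digest, since S1 gets a synthetic boundary wrong in only ten minutes.

My next move would be mung bean nuclease. Despite its similar reputation, it behaves differently on R-loops, taking away the displaced strand and cutting at the junctions while the hybrids stay largely intact. I'll set up 5 U in 100 µl overnight at 37 °C, plus a lower and a higher dose because the material is new. The one to adopt should retain the reference peaks on their proper strands and tighten their edges.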